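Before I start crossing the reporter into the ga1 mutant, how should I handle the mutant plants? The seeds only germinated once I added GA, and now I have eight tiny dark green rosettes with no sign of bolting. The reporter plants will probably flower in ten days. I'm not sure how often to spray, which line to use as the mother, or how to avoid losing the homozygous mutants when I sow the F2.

Start spraying now with 100 µM GA3 plus 0.02% Tween 20, diluted from an ethanol stock, twice a week under long days. Wet the rosettes well, away from your other plants, and continue through flowering and seed set, since ga1 needs GA for fertile flowers. Expect flowers in roughly two to four weeks, so sow more reporter plants today and cut back the first bolts on the current ones to keep them flowering.

I'd use ga1 as the mother, because its pollen is unreliable and reporter fluorescence in the F1 then proves the cross worked. Emasculate as usual, since sprayed plants can self. If the mutant buds are too awkward, use pollen from well-sprayed mutants on the reporter and confirm the F1 by genotyping. Let two or three mutants self to replenish your stock.

The F1 won't need GA, but the F2 homozygotes will. Stratify all the F2 seed in 100 µM GA3 for three or four days at 4°C, rinse well, and sow without GA. Don't thin out the small seedlings. About a quarter should become dark green dwarfs within two or three weeks, and you can then resume spraying those for seed.

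Sow about 150, as only one in sixteen will be homozygous for both if the loci are unlinked, and identify those from uniformly fluorescent F3 families.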